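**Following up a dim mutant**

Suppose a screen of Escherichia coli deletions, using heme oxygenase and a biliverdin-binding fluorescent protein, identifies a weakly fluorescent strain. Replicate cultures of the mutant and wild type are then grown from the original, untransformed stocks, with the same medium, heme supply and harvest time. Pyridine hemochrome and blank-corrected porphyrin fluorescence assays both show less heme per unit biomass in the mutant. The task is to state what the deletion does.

Most people would first divide mutant heme by wild-type heme and attribute the decrease to the deletion. Here that is correct. For each assay, take the natural log of the ratio in each independently grown pair, calculate the mean and its t-based confidence interval, and exponentiate. If both intervals lie below one, report that the deletion lowers heme in this medium.

More work is needed when the chemically assayed cells still contain the reporter. Heme oxygenase consumes heme, and even leaky expression may affect two genotypes unequally. Withholding inducer therefore does not provide a sensor-free control. A chemically confirmed shortage in such cells can even turn into an excess once the construct is absent.

In this example, however, the follow-up cultures came from untransformed stocks. They never contained the reporter, so it cannot have shaped their heme content. The screen merely nominated a candidate, and two chemical methods then agreed on its direction. Use the chemical ratios as the effect estimates and proceed to characterize the gene.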